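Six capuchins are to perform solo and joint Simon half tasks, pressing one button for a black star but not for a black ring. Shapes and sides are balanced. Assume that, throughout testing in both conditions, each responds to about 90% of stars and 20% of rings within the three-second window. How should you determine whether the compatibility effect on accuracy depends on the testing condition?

Model answer: Variation in capuchin colour vision is irrelevant because both shapes are black. The design does depend on a control in which inaction is sometimes correct, and such controls become uninformative when subjects act indiscriminately. Monkeys with only two-choice experience can press every time, scoring 50% at both compatibility levels and making a joint effect seem social. Laboratories report mixed results, so the response rates are the thing to check.

Here they settle the matter. Responding to 90% of stars and 20% of rings is clearly selective, and gives 85% accuracy, leaving room for position to help or hinder. The constant responding needed to force a zero is absent, so no retraining is called for.

Proceed with the ordinary analysis. Fit a binomial mixed model to trial accuracy, with compatibility, condition and their interaction, allowing for differences among monkeys. Report each condition's effect and the interaction with confidence intervals.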